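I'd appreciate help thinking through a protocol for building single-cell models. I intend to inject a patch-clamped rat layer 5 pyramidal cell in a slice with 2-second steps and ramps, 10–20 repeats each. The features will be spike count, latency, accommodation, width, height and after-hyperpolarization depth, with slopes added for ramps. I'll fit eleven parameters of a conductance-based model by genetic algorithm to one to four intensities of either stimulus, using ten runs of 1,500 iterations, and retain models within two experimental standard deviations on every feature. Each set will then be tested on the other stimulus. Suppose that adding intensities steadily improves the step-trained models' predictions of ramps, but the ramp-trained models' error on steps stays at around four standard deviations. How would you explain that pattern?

A fit can only constrain the parameters that affect the responses it sees, so consider what each stimulus asks of the cell. A step moves the voltage abruptly, before slow gates have time to adjust, and then holds the current constant for two seconds. The first spikes report on fast currents starting from rest, and the later ones show adaptation developing under fixed drive. Each added intensity samples both regimes at another firing rate, eliminating more parameter combinations.

A ramp approaches threshold gradually. Transient currents partly inactivate and slow ones adjust before the first spike, so the response to a sudden onset is never sampled. Once firing begins, rising drive and accumulating adaptation act together, allowing different conductance combinations to produce similar trains. Additional two-second ramps largely revisit these conditions.

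Could the genetic algorithm simply be bad at fitting ramps? That would explain the asymmetry if the ramp-trained models failed to match their own training data. However, you retain only models within two experimental standard deviations on every feature, so both sets have passed the same standard, using the same parameters and search effort. Ramps even contribute extra slope features. A model that passes on ramps and then misses steps by four standard deviations is one that the ramp measurements could not rule out. The improving predictions from step-trained models also indicate that the model equations can accommodate both kinds of response.

I would therefore expect the ramp-trained models to go wrong mainly in step latency and early accommodation, and to vary widely in the conductances governing them. For this cell, model and feature set, steps are the more informative training stimulus: they constrain much of the dynamics needed to predict ramps, while ramps leave the onset and adaptation dynamics needed for steps underdetermined.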